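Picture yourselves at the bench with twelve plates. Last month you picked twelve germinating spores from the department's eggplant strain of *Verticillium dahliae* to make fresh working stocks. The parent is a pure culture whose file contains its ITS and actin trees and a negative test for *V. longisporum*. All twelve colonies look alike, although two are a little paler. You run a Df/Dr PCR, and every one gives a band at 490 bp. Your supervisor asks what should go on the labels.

You write *Verticillium dahliae*, and I want you to see why you are entitled to.

Suppose those plates had come straight from a wilted crop. You would have no idea who was living in those stems. One candidate is *Gibellulopsis nigrescens*, which looks similar, shares hosts with *V. dahliae* and can put a band in exactly the same place. *V. isaacii* and the A1/D1 lineage of *V. longisporum* can amplify as well. You would call each isolate presumptive, sequence its ITS, place it among trusted references and rule out *V. longisporum* with the A1 primers.

But where did our spores come from? They came from a pure culture for which all that work has been done. These are asexual spores, so your colonies are clones of an identified parent. There is no pool of unknown species for the primers to confuse, and you can carry on with the everyday stock check.

First, compare the strain number on your plates with the number in the file. The identity is inherited, so the paperwork has to be right.

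Second, look over each plate for contamination, such as bacterial slime or a foreign colony away from where you placed the spore. Don't be alarmed by the two pale ones. This fungus often makes fewer microsclerotia in culture, and that does not make it another species. Note the difference, and choose typical colonies for your main stocks.

Third, read your controls. You want a band from the parent's DNA and an empty water lane. If either fails, repeat the run.

Fourth, check that your twelve bands sit level with the parent's, which tells you that the subcultures behave as expected.

Finally, label the tubes with the species, parent strain, subculture number and date, and put them into storage. You have no need to order twelve sequencing reactions, and you can finish this afternoon.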